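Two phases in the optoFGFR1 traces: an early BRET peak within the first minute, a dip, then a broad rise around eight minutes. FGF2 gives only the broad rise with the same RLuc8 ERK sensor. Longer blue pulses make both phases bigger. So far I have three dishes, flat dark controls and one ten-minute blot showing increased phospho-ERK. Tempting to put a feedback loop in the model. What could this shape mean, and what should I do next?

The broad rise is probably ERK, but I'd suspect a light artefact in the early peak, so hold off on feedback. With coelenterazine-h, seconds of light near 440 nm can dim RLuc8 for up to two minutes, raising the yellow/cyan ratio. Under a minute is fast for ERK, and neither dark controls nor a ten-minute blot tests that phase.

Give the same pulse, with substrate, to sensor cells lacking optoFGFR1, and to your usual cells with and without a MEK inhibitor (100 nM trametinib, 30 to 60 minutes beforehand). Inspect donor and acceptor counts separately, though real activation also lowers donor counts. A peak without the receptor implicates the light, and a cell-free dish with substrate will reveal afterglow. One that needs the receptor but survives trametinib suggests an ERK-independent effect.

If it's the light, try 100 ms of narrowband 490 nm, checking that the broad rise survives and receptor-free cells stay flat. Otherwise, exclude the affected frames.

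If trametinib removes both phases, blot at 0, 0.5, 1, 2, 4, 8 and 15 minutes. Feedback becomes worth modelling if phospho-ERK also dips across three independent days.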